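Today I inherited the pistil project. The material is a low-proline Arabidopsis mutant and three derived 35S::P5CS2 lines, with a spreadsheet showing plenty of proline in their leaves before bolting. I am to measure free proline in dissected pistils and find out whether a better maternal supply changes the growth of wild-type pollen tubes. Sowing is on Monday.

My first instinct is to avoid all stress, since stress moves proline. But the spreadsheet stops before bolting, and 35S-driven P5CS can shut down as flowering begins. Unchanged tube growth could simply mean that I never supplied extra proline. Keeping only lines that stay active could eliminate all three.

I will therefore water with 100 mM NaCl (5.84 g in a liter) twice weekly, starting when flowering starts and continuing through the final pollination. That can recover floral proline. Wild type, mutant and transgenics each need a salted and an unsalted tray. Because salt induces native P5CS1, only a difference from the salted mutant can be credited to the construct. My pollen donors can stay on water.

The treatment rests on one group's work, and I cannot assume pistils follow whole flowers. I will assay at least three inflorescence samples per group, plus pistils formed during treatment, looking for levels clearly above salted mutant and close to unstressed wild type. If salted wild-type flowers show damage, I will lower the dose.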